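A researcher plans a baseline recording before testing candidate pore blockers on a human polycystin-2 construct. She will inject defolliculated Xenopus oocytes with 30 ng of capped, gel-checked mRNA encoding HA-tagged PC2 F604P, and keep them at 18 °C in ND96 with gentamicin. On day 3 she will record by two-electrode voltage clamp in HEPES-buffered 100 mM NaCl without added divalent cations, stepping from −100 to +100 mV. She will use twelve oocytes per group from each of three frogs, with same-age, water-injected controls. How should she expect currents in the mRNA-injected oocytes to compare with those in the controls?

The comparison depends on whether the construct adds a conductance that is large relative to the oocyte's own. Wild-type polycystin-2 gives little current at the oocyte surface, but F604P is a gain-of-function substitution in the S5 helix that favours opening of the lower gate. It needs neither an agonist nor polycystin-1, so the usual silence of the wild-type channel does not apply.

Next consider whether enough protein reaches the membrane, given that much polycystin-2 stays in the endoplasmic reticulum. Thirty nanograms of intact, capped message and three days at 18 °C allow substantial expression, and a small HA tag is unlikely to prevent function. At a few picoamperes per open channel under a strong driving force, roughly a million open channels would yield several microamperes. That is a modest number for an injected oocyte, so considerable retention can be tolerated.

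The bath suits the measurement. Sodium permeates the channel, while external calcium and magnesium impede inward flow, so omitting them should reveal substantial inward current at negative voltages and lessen outward rectification. Internal potassium carries outward current at positive voltages. Omitting divalents can also open endogenous connexin hemichannels and other background conductances, which means the controls need not be electrically quiet. However, background of some tenths of a microampere to a microampere or so would still sit below the anticipated signal. It varies between frogs, but matched water-injected oocytes from three animals measure exactly that variation, and twelve per group keeps an occasional leaky cell from deciding the result.

She should expect clearly larger currents in the mRNA-injected oocytes, probably several times those of the controls and in the microampere range at the voltage extremes. They should flow in both directions and reverse near zero or at a modestly negative potential. The direction of the difference is very likely, although its size will depend on the batch, and the baseline recording can go ahead as designed.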